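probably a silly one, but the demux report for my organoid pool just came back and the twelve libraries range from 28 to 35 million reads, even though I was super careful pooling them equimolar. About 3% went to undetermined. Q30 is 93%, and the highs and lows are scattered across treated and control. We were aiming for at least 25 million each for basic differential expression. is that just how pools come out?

Yes, that's just how pools come out, and yours is a good one. A range of 28 to 35 million is only about 11% either side of the midpoint, which small differences in quantification, pipetting and clustering easily explain. Both 3% undetermined and 93% Q30 are healthy, every library clears your target, and depth doesn't track treatment.

There's no need to top up or downsample. Carry on with your usual QC and quantification, and give the raw counts to DESeq2 or edgeR, whose normalisation handles the depth differences.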